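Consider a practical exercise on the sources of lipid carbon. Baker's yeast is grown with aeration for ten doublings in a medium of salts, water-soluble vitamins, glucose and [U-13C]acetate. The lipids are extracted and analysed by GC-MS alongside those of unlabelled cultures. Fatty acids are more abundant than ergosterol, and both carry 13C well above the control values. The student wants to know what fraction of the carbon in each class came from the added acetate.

Enrichment can mislead when a large pool is filled with unlabelled lipid. In serum-grown trypanosomes, fatty acids can receive about as much acetate as sterols yet appear unlabelled, so detecting their synthesis calls for 14C.

This yeast had no lipid to scavenge, and ten doublings leave almost none from the inoculum. Both pools were made during labelling, so the usual calculation applies. For each class, subtract the control's 13C fraction from the sample's, then divide by the tracer's 13C fraction minus the control's. The result is the fraction of carbon supplied by acetate.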